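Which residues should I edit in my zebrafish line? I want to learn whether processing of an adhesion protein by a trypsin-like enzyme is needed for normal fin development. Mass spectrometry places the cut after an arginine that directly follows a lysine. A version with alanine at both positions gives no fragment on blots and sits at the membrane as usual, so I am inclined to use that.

A protein can show normal abundance, localization and dimerization yet barely work in an animal. Replacing both residues risks that outcome, often for little extra resistance, and you could mistake the damage for a need for processing. Edit only the mapped arginine, to glutamine, leaving the lysine unless larval blots still show substantial cutting. Then compare homozygotes with wild-type, substrate-null and protease-null fish for survival, histology and fin growth. Matching the protease null suggests that cleavage matters, while matching the substrate null leaves your question unanswered. This advice derives from one mouse protein, so those controls are essential.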